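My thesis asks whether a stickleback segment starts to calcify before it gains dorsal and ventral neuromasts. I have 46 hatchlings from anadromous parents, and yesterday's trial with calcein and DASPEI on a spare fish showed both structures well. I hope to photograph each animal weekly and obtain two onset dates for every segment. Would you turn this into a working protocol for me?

These two dyes are not equally repeatable. A stickleback can take calcein weekly for around two months, whereas successive DASPEI treatments are reported to make neuromasts stain unreliably. Overlooking a new neuromast pushes its onset date later, which could manufacture the very bone-first order you are testing. Dropouts might not alarm you, since a plate's original neuromast normally fades from view. Yesterday's trial says nothing about later exposures.

Collect plate dates and neuromast patterns from different animals.

1. Keep six fish for plate dates, housed singly from seven days after hatching. Once a week, bathe them in 0.2% calcein for 10 minutes, give two washes and image under light anaesthesia. Withhold DASPEI throughout.
2. Draw five unused fish weekly from the remaining forty. Stain with calcein and, after one or two days, with 0.025% DASPEI for 15 minutes. Rinse and image, having verified your FITC and Texas Red filters. These fish then leave the experiment.
3. Start at about 6–7 mm and continue until plating is complete, shifting sessions according to the six. Log length, but stage by plate number, because equally long fish can differ in plating.
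4. In each segment, record any calcified sliver as a plate. Record neuromasts as none, midline only or off the midline. Locate that line by the plate ridge or nearby neuromasts, as the horizontal myoseptum lies below it near the pectoral fin.
5. Count segments in each combination. If bone comes first, some plated segments will have only midline neuromasts, while unplated segments will rarely have any off it.

You will obtain an order inferred across fish, which does not establish cause. The caution comes from one lab's unmeasured observation, and others' results are mixed. Before pursuing paired onset dates, check whether restained fish match first-time siblings of equal stage at every planned session.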